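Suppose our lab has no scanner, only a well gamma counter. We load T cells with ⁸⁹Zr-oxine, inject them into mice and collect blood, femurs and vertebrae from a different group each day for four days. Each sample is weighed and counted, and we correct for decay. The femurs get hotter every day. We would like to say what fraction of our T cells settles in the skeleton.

A counter, just like a scanner, detects zirconium wherever it has gone. When cells die, their metal enters the blood and sticks to bone, mimicking migration. Injecting dead cells would demonstrate that, yet your samples would stay contaminated.

So we intercept the metal. Inject deferoxamine into muscle at 50 mg/kg half an hour before the T cells, then three times a day until collection. Start early, because deposited zirconium is hard to retrieve. Most of the false signal is excreted, while living cells seem to keep their label. With gallium-68, deferiprone works better.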